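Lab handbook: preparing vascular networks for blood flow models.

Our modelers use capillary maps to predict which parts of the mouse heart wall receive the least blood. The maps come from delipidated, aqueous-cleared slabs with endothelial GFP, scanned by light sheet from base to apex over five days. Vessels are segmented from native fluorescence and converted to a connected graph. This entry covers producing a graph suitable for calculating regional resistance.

The usual approach is to scan gently and segment everything alike, but GFP fades with time as well as light. Dim apical capillaries then become broken connections, inflating the calculated resistance.

1. Add 1 g EDTP (Quadrol, not EDTA) per 99 g of matching medium to brighten GFP and slow its loss. Recheck refractive index and pH.
2. Pilot the schedule on adjacent slices in supplemented, plain and pH-matched plain media, because multiday evidence is thin and alkalinity affects GFP. Compare dimensions and final-to-initial intensity ratios, subtracting background and starting after equilibration.
3. Incubate slabs in darkness at 25 °C until transparent, with daily changes, so the additive reaches the interior.
4. Use supplemented medium for both the bath and the 2% agarose mount, set at 4 °C. Otherwise, the EDTP washes out.
5. Minimize exposure, since protection is incomplete.
6. Rescan the first tile at the end and rebuild its graph. If connections have vanished, withhold the resistance map, because apical gaps may also be artificial.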